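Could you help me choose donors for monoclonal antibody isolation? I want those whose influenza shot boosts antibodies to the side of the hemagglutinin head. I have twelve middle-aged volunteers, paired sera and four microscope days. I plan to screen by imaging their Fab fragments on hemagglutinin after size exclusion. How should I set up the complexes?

Your screen counts only partners that stay together through a separation, and separations tend to pull feeble ones apart. A cross-linked protein complex, for instance, can split on a native gel while intact in solution, possibly because the cross-linker weakens a contact.

Your volunteers have decades of influenza memory. The shot can recall antibodies whose Fabs bind its hemagglutinin poorly and probably detach on the column, so you could reject good donors.

These Fabs can show up on an older strain, though how often is unknown. Prepare the vaccine hemagglutinin and two from your volunteers' earlier decades. Mix each separately with pre- and post-vaccination Fab. To save microscope time, pilot several donors and retain the antigens that add sites. Choose donors whose target site appears or increases on any antigen.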